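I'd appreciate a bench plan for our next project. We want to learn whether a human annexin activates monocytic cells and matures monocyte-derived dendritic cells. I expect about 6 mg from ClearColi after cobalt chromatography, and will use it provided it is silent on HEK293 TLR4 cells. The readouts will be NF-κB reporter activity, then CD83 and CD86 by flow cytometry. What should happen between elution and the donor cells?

Put a polymyxin B resin step in between, and judge it on THP-1 reporters with added TLR4, MD2 and CD14. ClearColi protein that is silent in your TLR4 test strongly activates these cells. Untreated, it also raises CD83 and CD86, far less than ordinary BL21 protein does, but enough to pass for an annexin effect. The resin strongly reduces the reporter activity. If mammalian expression is practical, it avoids this background. Otherwise, proceed as follows.

1. Dialyze the eluate into pH 7.4 phosphate buffer containing 150 mM NaCl. Reserve an untreated aliquot.
2. Give 200 µl of polymyxin B resin two washes with endotoxin-free PBS.
3. Add 1 mg of annexin in 1 ml. Keep it mixing for 8 hours at room temperature, then remove the beads.
4. Measure recovery and check function before committing the remainder.
5. Adjust treated and untreated annexin to the same concentrations. With equal volumes alone, protein left on the beads could look like successful cleanup.
6. Stimulate 50,000 engineered reporter cells in 100 µl for 24 hours. Verify that your line has all three added genes, because the parent responds only weakly to this background despite responding strongly to synthetic TLR2 ligands.
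7. Include buffer, lipopeptide and ultrapure LPS. Standard LPS is unsuitable, as it activates even reporters that have no TLR4 response.

Don't expect complete cleanup. The behavior is established for one cobalt-purified protein and the resin's benefit on one reporter clone. How primary cells respond after treatment is still open, so your donor cells need their own check.

If untreated annexin is silent and the controls behave, this assay gives you no reason to use resin. If it is active, treat the batch, retest and confirm on dendritic cells. If activity survives, compare annexin made in HEK293 cells before claiming that it drives maturation.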